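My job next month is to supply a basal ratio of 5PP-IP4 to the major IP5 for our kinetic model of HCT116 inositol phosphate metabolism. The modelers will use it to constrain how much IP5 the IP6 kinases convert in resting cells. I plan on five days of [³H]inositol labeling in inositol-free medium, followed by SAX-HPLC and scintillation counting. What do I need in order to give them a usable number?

Most people would find the peak that lines up with a 5PP-IP4 standard and divide its counts by those of the major IP5. If I do that, I risk crediting the kinases with material they didn't make. HCT116 cells without IP6K1 and IP6K2 lose much of that peak but keep part of it, even with IP7 and IP8 undetectable. My best guess for the leftover is another IP5 isomer, but I can't put a name to it.

So my main need is the double knockout, labeled beside wild type and run on my own gradient. A single knockout won't serve, because it still makes IP7. I'll trust the control if I can detect neither IP7 nor IP8 and if IP6 and the major IP5 hold steady.

I also need two radiolabeled standards, 5PP-IP4 and I(2,3,4,5,6)P5. The second marks a nearby minor peak that grows in the knockout. If it slips into my window, its rise will hide some of the fall I'm measuring. I'll check that the standards separate and that each lines up with its own sample peak, then integrate the peaks individually. That still leaves the remnant inside the 5PP-IP4 window.

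Next I'll divide the counts in that window by each sample's lipid counts and calculate R as knockout over wild type. If the knockout sits at baseline, the simple ratio stands. If it doesn't, I'll calculate the following from the wild-type trace:

IP6K-dependent ratio = (1 − R) × peak counts / major IP5 counts.

Can the modelers treat that as 5PP-IP4? They would be assuming that deletion leaves the remnant unchanged, and since deletion raises the peak next door, I can't promise that.

I'll send them the ratio as net IP6K-dependent signal, state that assumption beside it, and list the remnant separately as unidentified.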